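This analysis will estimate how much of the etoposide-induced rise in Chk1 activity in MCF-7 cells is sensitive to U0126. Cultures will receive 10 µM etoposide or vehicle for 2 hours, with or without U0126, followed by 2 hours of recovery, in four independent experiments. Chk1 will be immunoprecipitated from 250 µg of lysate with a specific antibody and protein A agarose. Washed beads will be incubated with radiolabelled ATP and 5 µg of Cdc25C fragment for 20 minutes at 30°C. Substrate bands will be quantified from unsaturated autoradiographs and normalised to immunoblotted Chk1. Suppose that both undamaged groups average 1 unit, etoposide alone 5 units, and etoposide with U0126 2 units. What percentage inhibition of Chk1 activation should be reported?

The assay records any phosphate added to the Cdc25C fragment, and Chk1 is not the only kinase that can use this substrate. A kinase carried over on the antibody or agarose could therefore contribute to the band. However, all four groups use the same amounts of lysate, antibody and beads, so ordinary carryover will add a similar background to each and cancel when the undamaged value is subtracted. Even if half of the 1-unit baseline were background, the induced increments would be unchanged.

To distort the estimate, a contaminant would have to respond to the treatments and survive washing in an amount that rivals the specifically captured Chk1. Chk2 is activated by etoposide, but nothing here suggests that it would be retained on that scale. The signal will therefore be read as Chk1 activity.

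Activation will be calculated against the matching undamaged group. Etoposide alone raises activity by 5 − 1 = 4 units, and etoposide with U0126 raises it by 2 − 1 = 1 unit. Inhibition of activation is thus (4 − 1)/4 × 100 = 75%. Comparing 2 units directly with 5 would give 60%, but that describes the fall in total activity, including the basal component that U0126 leaves unchanged.

The calculation will also be made within each of the four experiments to show its variability. On the stated averages, the report will say that U0126 inhibited etoposide-induced Chk1 activation by 75%.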